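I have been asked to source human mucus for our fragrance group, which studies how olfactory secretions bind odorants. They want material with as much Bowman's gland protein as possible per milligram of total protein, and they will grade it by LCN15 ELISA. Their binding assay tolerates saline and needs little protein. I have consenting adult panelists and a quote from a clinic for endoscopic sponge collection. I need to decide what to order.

The quote is tempting, but what would it buy? I would know where the sponge sat and get concentrated fluid, and neither proves an olfactory source. That lining is patchy and tucked away, so I would probably be paying for mostly respiratory mucus. Head-down lavage should give about ten times the LCN15 per milligram, and we can afford the dilution.

I'll have each panelist kneel with forehead to the floor, run 1 mL of 37°C saline into one nostril, and wait a minute. They will stand and let it drip into a tube, which goes straight into liquid nitrogen and then to −80°C.

I also need respiratory mucus from a sponge kept in the nostril for ten minutes. My grade will be LCN15 per protein in the lavage divided by the same quantity in that reference. A poor grade sends me back to posture first.

The evidence is narrow, and other odorant binders may behave differently. If the group wants those, I'll try both collections in opposite nostrils and let enrichment decide.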